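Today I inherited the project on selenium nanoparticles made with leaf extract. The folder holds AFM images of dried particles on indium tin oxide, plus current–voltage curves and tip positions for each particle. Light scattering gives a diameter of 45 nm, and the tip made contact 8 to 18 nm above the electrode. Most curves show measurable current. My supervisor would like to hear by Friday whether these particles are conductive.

My first instinct is to say yes, since tunnelling cannot span 8 nm. But an insulator could give these curves too, as leakage sometimes extends to around 20 nm even in dry samples. The 45 nm diameter is no comfort, because the relevant gap is h = z(tip in contact) − z(substrate).

Experience elsewhere is inconsistent, and some instruments lose the current within a few nanometres, so I have to test ours. I need vaterite and gold particles covering the same heights on the same electrode material. I'll vacuum-dry them overnight alongside the selenium and measure everything under dry gas with one tip type and fixed settings.

Then I'll fit each slope around zero bias and plot it against h. My cutoff is where vaterite sinks into noise while gold keeps conducting. Only selenium points above it count.

If none qualify, I'll seek thicker, continuous selenium for supporting evidence, avoiding loose heaps whose contacts might block current. Meanwhile, I can only report current that I cannot distinguish from tip–substrate leakage.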